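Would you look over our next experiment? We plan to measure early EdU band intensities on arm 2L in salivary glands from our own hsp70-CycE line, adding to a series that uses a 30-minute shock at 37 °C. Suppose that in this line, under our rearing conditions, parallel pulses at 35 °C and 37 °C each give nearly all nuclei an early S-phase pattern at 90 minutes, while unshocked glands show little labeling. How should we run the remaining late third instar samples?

Stay with 37 °C. The reason to lower the temperature comes from late third instar hsp70-CycE; SuUR larvae reared at 18 °C, where 37 °C staggers S-phase entry in the glands and 35 °C has all nuclei replicating by 90 minutes. That behavior cannot be assumed for every line.

On your premise, your line already does what you need at either temperature. What settles it is that nearly all the nuclei show early patterns. Labeling alone could hide a wide range of stages, but early patterns show that they started recently, and the quiet controls tie that to induction. Switching would bring no evident gain and would add a variable to your series.

Keep your rearing conditions constant and select larvae shortly before pupation. Shock them for 30 minutes at 37 °C, allow 90 minutes at room temperature, and dissect. Use the same EdU exposure as in the rest of the series, fix immediately, and hold the imaging settings steady. Finish the remaining samples on your existing protocol.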